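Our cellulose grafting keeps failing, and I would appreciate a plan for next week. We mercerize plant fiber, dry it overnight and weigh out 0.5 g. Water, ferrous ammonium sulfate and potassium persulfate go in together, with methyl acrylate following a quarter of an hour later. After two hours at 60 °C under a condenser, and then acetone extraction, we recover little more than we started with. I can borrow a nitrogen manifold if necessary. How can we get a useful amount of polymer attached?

Spend the first day letting the fiber swell. Your sequence gives dried cellulose only minutes in water, and its pores are probably still closed when the radicals form. That can hold grafting to a few percent where 80% or more is attainable. Nitrogen cannot reopen the fiber, and this system tolerates air under a condenser.

On Monday, start at least two 0.5 g portions stirring gently, each in 100 mL of water at room temperature. Give them 24 hours. Reserve matching dry portions as controls.

On Tuesday, put the controls into the same volume of water just before use, and leave the soaked portions in theirs. Fit condensers and work in the hood. Bring each flask to 40 °C, add equimolar iron salt and persulfate, and allow 10–15 minutes of stirring. The absolute dose needs finding by trial, so begin with a few millimolar throughout. Feed in distilled methyl acrylate slowly to 0.24 mol/L, then maintain 55–65 °C for two hours. Wash the solids with water and begin a 72-hour acetone Soxhlet extraction.

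From Friday, dry and weigh the products, then confirm that extracting again removes nothing further. Express grafting as 100 × (extracted dry mass − initial dry mass) / initial dry mass. Support it with an increase in the 1735 cm⁻¹ ester band over the mercerized starting material.

The controls matter because this advice rests on limited evidence, and your fiber may swell at a different rate. In later runs, extend the soak until the gain stops rising.

If well-soaked fiber still performs badly, verify the liquid temperature, persulfate dose, reaction time and water-to-fiber ratio. Resist cutting the iron on the theory that it scavenges radicals, since less can give a poorer yield. Borrow the manifold only after those checks.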